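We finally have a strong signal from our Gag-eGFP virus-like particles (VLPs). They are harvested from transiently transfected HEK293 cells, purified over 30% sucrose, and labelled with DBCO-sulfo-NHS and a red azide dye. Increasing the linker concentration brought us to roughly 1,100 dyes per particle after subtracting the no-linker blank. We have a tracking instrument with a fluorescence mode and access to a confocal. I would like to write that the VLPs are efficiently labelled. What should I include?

Include a test of whether extracellular vesicles account for those 1,100 dyes. They co-purify with VLPs and can be far more reactive, so an average like yours is compatible with only about one VLP in twenty being visibly labelled. That figure may not transfer to your system.

1. Obtain the vesicle fraction from tracking: f = 1 − eGFP count/scattering count.
2. Label mock-transfection vesicles with matched culture history, vesicle concentration and chemistry. Measure their dyes per particle, E, as a proxy for the vesicles in your sample.
3. Calculate dyes per VLP as (1,100 − fE)/(1 − f), with propagated errors. An E near 1,100/f leaves essentially nothing for VLPs.
4. On the confocal, count green-only, red-only and dual spots, requiring peaks within about 200 nm for a pair. Report dual spots over all green spots. A red-only share near f suggests that most vesicles are labelled.
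5. Compare red intensities, remembering that tens of dyes may go undetected.

If both approaches implicate vesicles, drop the claim and consider genetic display.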